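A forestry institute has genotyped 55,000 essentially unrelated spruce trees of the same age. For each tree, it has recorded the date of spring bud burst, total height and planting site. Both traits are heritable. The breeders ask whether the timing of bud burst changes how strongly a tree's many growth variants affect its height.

**1. Why is multiplying an interaction score by observed bud burst unreliable?**

Tree size might itself modify genetic effects on timing. The observed date would then include g×height, where g is a genetic value. The interaction score would track g, making the product resemble g²×height, a built-in predictor of height. Robust standard errors cannot repair the biased coefficient.

**2. What should the breeders fit?**

Using standardized traits and four-fifths of the trees, they should scan height ~ G + date + G×date and date ~ G, adjusting for site and ancestry. These supply weights for standardized additive, interaction and date scores in the remaining trees. After confirming that S_date predicts timing, they test the product in

height ~ S_add + observed date + S_int + **S_int×S_date** + covariates.

This works because S_date lacks g×height. They then repeat everything with the traits switched and correct for both tests.

**3. What would significance in only one direction mean?**

It would favor that direction, without proving causation, provided the other test had enough power. Evidence for the procedure is largely simulated, so they should check power and false positives by simulating traits on their own genotypes.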